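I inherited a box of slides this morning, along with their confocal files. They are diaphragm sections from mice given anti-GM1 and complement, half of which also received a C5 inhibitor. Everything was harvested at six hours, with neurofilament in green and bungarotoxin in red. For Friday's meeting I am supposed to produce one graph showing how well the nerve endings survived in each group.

My instinct is to plot green over red, but what would that count? At six hours a terminal can be shattered and still green, so I could be crediting the controls with survivors they don't have. I need to ask whether the branches are joined up.

I'll have the filenames masked, choose at least 100 endplates per animal in red, then inspect green plane by plane and record continuous, fragmented or absent. My graph will show continuous terminals as a percentage of all three, one point per mouse. Even brilliant fragments count as damage.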